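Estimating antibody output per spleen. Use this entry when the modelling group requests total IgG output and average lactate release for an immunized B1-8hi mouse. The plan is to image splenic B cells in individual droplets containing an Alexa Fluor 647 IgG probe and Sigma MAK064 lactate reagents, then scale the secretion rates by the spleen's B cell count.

1. Run a kit-free aliquot alongside, because the kit makes the probe fade in roughly 10–60% of occupied droplets.
2. Image every ten minutes and score whole-droplet intensity, since bead ratios can hide fading: loss (%) = 100 × (first − lowest later) / first.
3. Flag losses exceeding the median plus three standard deviations of occupied, kit-free droplets, which define normal variation.
4. Mark flagged IgG unmeasurable, because zero would understate secretion. Keep those cells' lactate, because exclusion lowers the average.
5. Calculate spleen IgG output from the kit-free aliquot only.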